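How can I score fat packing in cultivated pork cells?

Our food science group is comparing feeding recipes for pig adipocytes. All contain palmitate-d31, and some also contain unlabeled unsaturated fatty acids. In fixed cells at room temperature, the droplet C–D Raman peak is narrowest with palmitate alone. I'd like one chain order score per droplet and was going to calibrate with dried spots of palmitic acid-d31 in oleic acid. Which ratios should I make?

**Accepted answer**

Possibly no ratio of that pair will work. Your narrow peak suggests ordered droplets. Oleic-rich blends are fluid, while those with more palmitic acid appear to mix unevenly and can still miss the cellular shape.

Use DPPC-d62 with unlabeled DOPC. Phospholipids sound wrong for storage fat, but they reproduce nearly the entire range of cellular bands, and palmitate-loaded droplets look like almost neat DPPC-d62.

Make x = DOPC/DPPC-d62 from 0 to 8 in 0.5 increments in chloroform, dry on calcium fluoride, and measure about ten points per spot at room temperature. Slope-correct and normalize the 2000–2300 cm⁻¹ region. Obtain y(x) by piecewise cubic Hermite regression, with knots at 0, 2, 4, 6 and 8. Fit strong droplet spectra by least squares as αy(x) + βb + γν + δ, with background b, wavenumber ν, and α, β ≥ 0.

Your score is x, which does not measure composition or viscosity. Peaks below that of pure DPPC-d62 are out of range. Support comes from fixed HeLa cells, so first check spot uniformity and the residuals for your most contrasting recipes.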